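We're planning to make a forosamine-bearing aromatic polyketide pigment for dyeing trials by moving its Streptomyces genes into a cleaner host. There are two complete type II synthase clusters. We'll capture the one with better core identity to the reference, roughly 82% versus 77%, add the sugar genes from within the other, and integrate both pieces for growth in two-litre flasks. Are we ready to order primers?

Best answer: You are splitting one job between two units so as to keep the highest scorer involved. Yet scores for broadly conserved components probably follow relatedness more closely than function. Your supposed sugar donor already has backbone machinery, and the design throws that away. You could end up with no pigment, or a different compound, and blame the host.

The lesser core match can be responsible for everything. Not all labs find this, so verify it before building. Check by tblastn that full counterparts of SpnO, SpnN, SpnQ, SpnR and SpnS lie beside a glycosyltransferase in the 77% cluster. If so, treat it as the sole source for now, and test that with a ketosynthase knockout and complementation in the native strain.

If it passes, design primers to capture that cluster whole. Express it with and without a SARP family activator, because a sufficient cluster can stay silent unaided. A colourless host would not by itself be a reason to bring back the better match.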